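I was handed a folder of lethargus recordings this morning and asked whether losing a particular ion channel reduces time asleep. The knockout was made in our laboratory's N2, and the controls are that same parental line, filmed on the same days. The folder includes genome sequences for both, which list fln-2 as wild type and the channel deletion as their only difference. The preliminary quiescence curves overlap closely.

I would normally compare mutant and control totals, and the weakness of doing so is that an unrelated variant can cancel a real deficit. That happens with the stock-center ceh-17(np1) strain, where fln-2(ot611) or something else in the background keeps total quiescence looking normal until the strain is outcrossed.

Could that apply to my folder? These lines share a parent, neither has ot611, and their sequences differ only at the intended site. The background question has been answered, so backcrossing would cost weeks without improving the comparison. I will use the recordings as they are.

I will calculate quiescent frames over all frames in ten-minute windows and obtain each worm's total across lethargus. Then I will estimate the genotype difference and its confidence interval, treating animals as the replicates. Lethargus length and bout durations will go in the usual summary table.

If the interval rules out a reduction large enough to matter, I will report that the channel is not needed for a normal amount of lethargus sleep in our conditions. If it is wide, more animals will help.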